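The yeast assay I read about today is meant to reveal whether disrupted lipid synthesis specifically affects α-synuclein, a membrane-binding protein. It forms spots while soluble controls don't. But ordinary fluorescent protein does too, once anchored to membranes. My takeaway is that controls lacking a general burden make its effects look special.

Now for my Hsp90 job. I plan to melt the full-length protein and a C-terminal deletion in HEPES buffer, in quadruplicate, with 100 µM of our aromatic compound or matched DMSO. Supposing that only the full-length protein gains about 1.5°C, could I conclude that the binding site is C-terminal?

My compound corresponds to α-synuclein, and DMSO to the soluble controls. I have nothing like the anchored protein, meaning something merely sticky. Weak contacts, probably hydrophobic, could therefore lead me to invent a pocket.

So no. With Hsp70, detergent can give a 1–2°C rise that vanishes on truncation. Other labs' results are mixed, making this only a suspicion for Hsp90. I'll run 100 µM CHAPS on both constructs and record sign and size, since detergents can destabilise too. A matching pattern would leave the site undetermined. Either way, I'll name a domain only if surface plasmon resonance, in twofold dilutions from about 200 µM, shows a plateau with plausible stoichiometry.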